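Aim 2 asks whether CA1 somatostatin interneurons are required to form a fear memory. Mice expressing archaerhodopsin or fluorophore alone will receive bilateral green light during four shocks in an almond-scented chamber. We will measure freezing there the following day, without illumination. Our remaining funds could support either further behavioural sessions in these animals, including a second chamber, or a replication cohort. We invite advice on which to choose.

Review: The intervention accompanies learning but is missing when learning is assessed. Whatever state the brain is in as it stores an experience can become part of the cue needed to retrieve it. In this aim, the light releases a subset of pyramidal cells from inhibition, which probably draws them into the memory. The almond chamber may then be unable to call them up. You would overestimate the loss, and a replication would repeat the error. Findings differ between laboratories, so this needs testing in your preparation.

Fund the further sessions. Poor freezing without light does not show that formation failed, because the memory may emerge when the same cells are silenced again. Ahead of the laser-off test, give two minutes without light, three with it and two without, using the training fibres, wavelength and power, and no shocks. Do this in the almond chamber and a distinctly novel one, in counterbalanced order. Somatostatin silencing can evoke freezing somewhere new, whereas other manipulations may restore it only where training occurred.

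Compare the rise over the first off period with that in fluorophore controls, and add opsin mice shocked without light, which should show none. If poor natural recall comes with reversible, pairing-dependent freezing in either chamber, report a memory that formed but is poorly retrieved.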